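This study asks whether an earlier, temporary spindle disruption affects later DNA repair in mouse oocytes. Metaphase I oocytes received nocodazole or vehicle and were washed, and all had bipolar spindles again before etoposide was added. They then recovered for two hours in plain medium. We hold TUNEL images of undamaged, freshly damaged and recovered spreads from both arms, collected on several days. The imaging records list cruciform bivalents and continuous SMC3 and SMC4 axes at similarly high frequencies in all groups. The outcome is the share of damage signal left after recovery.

TUNEL signal arises when an enzyme adds labelled nucleotides to accessible DNA ends, so it tracks breaks when chromosome structure is comparable. It can understate damage when damaged oocytes recover without microtubules and their bivalents become disorganised. Here the spindles had re-formed before damage began, and structure was preserved in the recovered groups. We will therefore analyse TUNEL in the standard way.

An analyst blind to treatment will measure background-subtracted intensity within the chromosome mask for each oocyte, using identical settings throughout. Values will be averaged by condition and collection day.

For each arm and day, the fraction remaining will be (recovered − undamaged)/(freshly damaged − undamaged). We will compare arms with a paired analysis, using collection day as the replicate, and report the mean difference with its 95% confidence interval. Freshly damaged intensities will also be shown so that readers can compare starting damage.

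A smaller remaining fraction will be interpreted as more repair, and a larger one as less. No additional damage assay is needed for this comparison.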